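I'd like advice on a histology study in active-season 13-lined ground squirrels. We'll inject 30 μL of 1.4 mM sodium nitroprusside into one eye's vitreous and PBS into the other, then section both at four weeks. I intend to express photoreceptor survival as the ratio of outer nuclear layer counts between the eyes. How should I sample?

Terminal counts record whatever survives in each eye, so your ratio measures loss only if the PBS eye stays whole. At this dose, about half don't, for reasons not fully worked out. Equal damage on both sides would read as 100% survival.

Sections can't supply a baseline, so take OCT scans of both eyes before injection and before collection. Judge each eye against its starting scan and section several matching regions. Report fellow-eye loss as an outcome, and take your denominator from separate squirrels randomized to vehicle alone.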